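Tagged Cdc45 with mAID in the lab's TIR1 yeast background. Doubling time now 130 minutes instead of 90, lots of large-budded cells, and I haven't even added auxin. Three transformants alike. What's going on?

You most likely have auxin-independent degradation. Wild-type OsTIR1 has some activity without added ligand, especially when strongly expressed, and Cdc45 is scarce and limiting for origin firing. Losing some slows replication and leaves cells large-budded. The other real possibility is that the tag itself impairs Cdc45. Three matching transformants make a stray mutation unlikely.

To separate these, put the same tagged allele in a background without TIR1, by transformation or a cross, and compare doubling times alongside the untagged TIR1 parent. If your TIR1 is under a GAL promoter, simply compare repressed and induced conditions, each against the parent. Blot the tag with and without TIR1, and check DNA content by flow cytometry, where I would expect an excess of S phase or near-2C cells.

If growth and protein levels recover without TIR1, switch to OsTIR1(F74G) and deplete with about 1 µM 5-Ph-IAA, going up to 5 µM if needed. It has less basal activity, but it must replace the original TIR1, or the leak will remain. Use the moderate ADH1 promoter or try the weak RNR1 promoter, since the very strong GPD promoter can add leak without improving depletion. Alternatively, put TIR1 under an estradiol-inducible or GAL promoter and turn it on 30 to 60 minutes before adding 500 µM IAA. Estradiol saves you changing carbon source. Even F74G can leak with mAID, so if your strain already carries it, still run the comparison and consider mIAA7 or AID*.

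If the cells are still slow without TIR1, blame the tag. Try a flexible linker of about ten residues, remove any bulky extra tag, or move the degron to the other end while keeping the native promoter. A C-terminal cassette also replaces the native 3' UTR, so restoring that can help if expression is low. The established cdc45-td heat degron is a fallback.

I wouldn't collect data from the current strains, since their untreated controls are already perturbed and faster-growing suppressors will take over. Build the replacement by introducing TIR1 last, freeze it promptly, and check that it doubles in about 90 minutes without ligand and fails to grow with it.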